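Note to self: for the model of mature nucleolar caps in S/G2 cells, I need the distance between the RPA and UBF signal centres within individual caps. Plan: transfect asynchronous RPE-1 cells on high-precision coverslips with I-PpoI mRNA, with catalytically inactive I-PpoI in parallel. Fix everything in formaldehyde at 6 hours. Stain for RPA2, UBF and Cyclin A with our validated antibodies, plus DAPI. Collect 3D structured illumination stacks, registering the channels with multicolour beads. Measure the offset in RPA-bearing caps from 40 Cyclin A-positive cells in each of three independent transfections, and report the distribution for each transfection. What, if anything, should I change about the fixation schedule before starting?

The quantity you need is a spatial offset in mature caps, so the schedule has to supply enough established caps in cells that are in S or G2. It does not have to reveal how they formed.

The first concern is whether six hours is long enough. Transfected mRNA needs no transcription, so I-PpoI should appear early, leaving several hours for cutting, transcriptional shutdown, movement of ribosomal DNA to the nucleolar edge and resection. Uneven expression will make some caps younger than others, but requiring RPA selects those where resection is already under way. That does not prove every cap has stopped rearranging, although reporting distributions will preserve the variation.

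Fixing later might give older caps, but it would also bring more prolonged arrest, toxicity and selection for breaks that resist repair. A time course would be justified if the model described how the offset develops. For one structural parameter, it would multiply the imaging without clearly improving the answer.

Asynchronous growth is no reason to change either, because Cyclin A identifies the relevant cells at fixation, and damage checkpoints should limit their departure into mitosis. Synchronising could itself create replication stress and RPA foci. The inactive enzyme, fixed alongside, covers transfection effects at the matching time.

Soluble RPA might tempt you to extract before fixing, but concentrated cap signals should stand above that background, and extraction risks disturbing the geometry you want. Chromatic displacement is a more direct threat to a small offset, and your bead registration already addresses it.

I would change nothing and fix everything at six hours as planned. In the first transfection, simply confirm that Cyclin A-positive cells show well-formed peripheral UBF caps with RPA before collecting the full set of stacks. I am fairly confident this schedule will give the measurement you need, which is the offset in RPA-bearing caps of S/G2 cells six hours after transfection.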